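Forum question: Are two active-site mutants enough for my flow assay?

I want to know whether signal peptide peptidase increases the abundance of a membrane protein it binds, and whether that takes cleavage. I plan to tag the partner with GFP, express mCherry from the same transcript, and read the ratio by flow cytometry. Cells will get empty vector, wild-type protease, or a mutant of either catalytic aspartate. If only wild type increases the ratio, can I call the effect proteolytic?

Best answer: Comparing wild type with aspartate mutants is standard, but it cannot distinguish a need for cleavage from a need for those residues. In the related protease SPPL2c, changing either aspartate stops cleavage and also weakens binding to its partner Frey. Neither mutant raises coexpressed Frey, yet an inactive PAL-motif mutant does. Your enzyme may or may not behave that way, and agreement between your two mutants won't tell you.

Add an inactive construct with both aspartates intact, trying the PAL motif in transmembrane segment nine first. Run replicate transfections, and blot matched wells to check that protease levels are similar and that the new mutant fails to cut a known substrate.

If any inactive mutant still increases GFP relative to mCherry, the increase does not need proteolysis. If all of them lose the effect, check by co-immunoprecipitation that they still bind the partner before favoring cleavage. Your present panel could only support "requires the catalytic aspartates," so clone the PAL mutant before you book the cytometer.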